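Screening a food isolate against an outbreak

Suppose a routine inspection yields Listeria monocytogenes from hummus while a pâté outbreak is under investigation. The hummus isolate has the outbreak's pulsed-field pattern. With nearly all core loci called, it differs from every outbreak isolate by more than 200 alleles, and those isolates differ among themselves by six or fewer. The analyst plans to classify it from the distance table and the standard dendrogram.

The standard reading is correct here. Distance tables and core genome UPGMA dendrograms can mislead when an unlinked Listeria isolate lies within a few alleles of an outbreak, overlapping the distances among its members. More than 200 differing alleles means hundreds of sequence changes, against an internal spread of six alleles. Neither uneven evolutionary rates nor a few missing calls could turn that gap into a close decision, and distance alone settles it. The analyst should report the hummus isolate as a separate strain and exclude it from the pâté cluster.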